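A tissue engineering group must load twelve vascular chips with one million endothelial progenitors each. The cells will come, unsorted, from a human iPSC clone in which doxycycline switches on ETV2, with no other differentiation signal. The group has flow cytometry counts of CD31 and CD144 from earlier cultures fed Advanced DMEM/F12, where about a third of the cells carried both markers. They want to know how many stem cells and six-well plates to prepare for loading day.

The plate count follows from what happens to the seeded cells.

1. Seed N cells, and let r be the viable cells harvested per cell seeded. The harvest is H = rN.
2. Only a fraction p carries both markers, so the useful output is pH. Yield is therefore Y = pH/N = pr.
3. Without sorting, each useful cell brings (1 − p)/p other cells into the chip. At one-third purity, that is two unwanted cells for each wanted one. More plates cannot change this ratio, so p must be fixed first.
4. The medium strongly affects p. Advanced DMEM/F12 supports ETV2-only conversion poorly. Its insulin lowers purity, though insulin is not the full explanation. Plain, insulin-free DMEM/F12 can bring p above 0.95.
5. Cell numbers fall in plain medium, making r less than one. The culture must start dense, and the budget must assume no growth.

Accordingly, seed about 2 million single cells per well on Matrigel in mTeSR with 10 µM Y-27632. A day later, rinse the nearly confluent layer and supply plain DMEM/F12 with 1 µg/mL doxycycline and nothing else. Refresh it daily, collect with Accutase at 72 hours, and measure H and p.

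6. For a target of T cells and n cells seeded per well, the number of wells is T/(nY), rounded up. If Y were 0.5, a value chosen only for the arithmetic, the chips would need 12 million/(2 million × 0.5) = 12 wells. That means two plates and 24 million stem cells, before spares.

Because few clones have been characterized, obtain the real Y from three independent runs at 1, 2 and 3 million cells per well. If it is too low, expand after induction for two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and measure that yield separately. Endothelial function has been checked only after such expansion, so test it before committing the chips.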